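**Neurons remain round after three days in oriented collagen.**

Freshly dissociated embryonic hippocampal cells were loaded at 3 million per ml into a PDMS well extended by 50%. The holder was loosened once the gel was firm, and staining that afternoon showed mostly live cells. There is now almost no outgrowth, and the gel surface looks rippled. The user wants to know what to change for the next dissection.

Recast, and loosen the holder while the collagen is still partly liquid. Wait about five minutes at room temperature, release, and then give it 30 minutes at 37 °C. Compressing firm collagen buckles it and can kill even rounded neurons over the following days, which a same-day stain misses. Simply stretching less is not known to prevent this. Because batches gel at different speeds, image labelled collagen and pick the earliest release that aligns the newly formed fibrils. Verify the fix on day 3 with live/dead and metabolic assays against an unstretched well.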